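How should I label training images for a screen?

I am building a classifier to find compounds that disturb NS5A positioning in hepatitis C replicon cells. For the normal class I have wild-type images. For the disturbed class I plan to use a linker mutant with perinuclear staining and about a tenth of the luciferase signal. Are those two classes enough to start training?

First image two unrelated replicon mutants, perhaps in domain II, whose replication and NS5A levels match your linker mutant's at fixation. Otherwise your classifier may simply learn to recognize weak replication. Compare punctum distances to the nuclear outline per cell. If these controls resemble wild type, add them to the normal class. If they also cluster, your disturbed label is unproven. Plasmid images cannot substitute, because their patterns may differ from those during replication. Published experience is mixed, so check the distinction on an independent batch before screening.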